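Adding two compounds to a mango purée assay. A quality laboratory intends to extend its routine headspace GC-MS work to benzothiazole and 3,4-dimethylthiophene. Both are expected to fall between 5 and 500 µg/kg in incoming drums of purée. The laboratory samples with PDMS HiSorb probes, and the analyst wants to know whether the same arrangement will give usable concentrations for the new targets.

Most analysts would simply calibrate the existing probe for the new compounds, and that is correct here.

A change of sampler comes up when methanethiol is wanted, since steel-cored probes can fail to show hundreds of µg/kg spiked into mango purée. A thin film with a glass-jacketed PDMS stir bar is then preferred, with a local spike check because labs do not all see the same behavior. Dimethyl trisulfide signals from mango flesh can also depend on the sampler. Neither of these targets is methanethiol or one of its oxidation products, however, and the PDMS probe calibrates linearly for both over the required range.

Prepare purée standards from 5 to 500 µg/kg, along with an unspiked portion. Add the same amount of internal standard to every vial, and sample each headspace for 120 minutes at one fixed temperature. Plot the area ratio against added concentration for each compound, allowing for any native signal, and read the drums against those lines.

Keep the probe and add both compounds to the assay.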